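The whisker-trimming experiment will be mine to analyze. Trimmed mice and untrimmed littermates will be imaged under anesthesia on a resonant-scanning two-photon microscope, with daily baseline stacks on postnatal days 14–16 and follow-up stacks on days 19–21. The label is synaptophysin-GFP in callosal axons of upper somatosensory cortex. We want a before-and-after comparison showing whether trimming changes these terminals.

Most people would start by overlaying the before and after images and calling unmatched puncta lost or new. But some of these puncta move, split or merge within minutes, and large ones are among the movers. One that travels past my matching radius would enter both columns. Nobody has established how much that adds over days, so I have no correction to subtract.

My default will be density in the same volumes, D = count/volume, with detection settings locked. After removing sessions with bone regrowth or shifted mean punctum brightness, I'll average the baseline days into D₁ and the follow-up days into D₂. Each field gets its own plotted value of 100 × (D₂ − D₁)/D₁.

To justify separate gain and loss figures, I'd need 30-minute movies in both groups on days 14 and 21, with a stack every 30 seconds. The overlay rule would have to produce negligible false turnover between their endpoints, and then across several hours. Unless it passes both tests, I'll compare trimmed and untrimmed mice on net density change.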